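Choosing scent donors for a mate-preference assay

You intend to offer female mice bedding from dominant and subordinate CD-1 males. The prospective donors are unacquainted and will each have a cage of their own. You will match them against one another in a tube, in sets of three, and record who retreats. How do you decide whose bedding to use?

The usual approach is to total a few days' wins, but that can name a champion even when every bout is a toss-up. Among C57BL/6J strangers housed alone, about a week of tube testing leaves the order unreliable, and it is steadier after resident-intruder encounters. The evidence is modest, results are mixed across labs, and the pattern is not established in CD-1 males, so examine your own donors.

To diagnose the problem, complete two round robins every day for at least seven days, reversing the running order for the second. Maintain Elo ratings. Across all sets, check whether rank carryover and each pair's winner consistency exceed those from coin-flip simulations. Pass an individual set when its ranks have not moved for at least four round robins.

If a set fails, try giving each pair one encounter in each male's cage, lasting 30 minutes to 1 hour under dim red light. Watch body weight, then rerun the tournaments.

Take bedding from sets that pass, and leave the others unranked until they do.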